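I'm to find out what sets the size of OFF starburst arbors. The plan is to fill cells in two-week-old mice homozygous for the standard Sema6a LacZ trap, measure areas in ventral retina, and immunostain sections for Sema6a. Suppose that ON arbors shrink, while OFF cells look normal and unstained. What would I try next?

I'd be counting a suppressed activity as an absent one. Suppression often leaves something, and a little may do a lot. Phosphatase reporter assays have this problem: heat and an inhibitor are meant to silence the mouse's own enzymes, yet kidney extracts can stay highly active.

My suppressor is a cassette that leaves the coding exons intact. Splicing around it probably supplies enough Sema6a for OFF cells while ON cells fail. By moving to another gene, I'd discard a real requirement, since complete loss takes nearly half the area from juvenile OFF arbors.

So I'll change alleles first. I'll make a germline deletion using Sox2-Cre mothers, breed out Cre, verify protein loss by western blot, and remeasure at matched age and background. I'll also recheck the blank stain with a tagged allele at several ages, imaging whole cells to catch protein near the dendrites.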